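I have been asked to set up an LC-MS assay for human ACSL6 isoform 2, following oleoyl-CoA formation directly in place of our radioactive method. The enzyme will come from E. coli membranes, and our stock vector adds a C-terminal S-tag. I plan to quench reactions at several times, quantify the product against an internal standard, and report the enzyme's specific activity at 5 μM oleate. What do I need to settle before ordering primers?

The usual move is to tag the C-terminus, away from the predicted N-terminal transmembrane segment, but that could cost me most of the activity. In E. coli membranes at 5 μM oleate, this isoform is roughly tenfold less active per enzyme with a C-terminal S-tag than with an N-terminal hexahistidine tag. A mass spectrometer would faithfully measure the slow enzyme. Whether the tag's position or its identity is responsible remains unsettled, and results differ between labs, so I need my own comparison.

1. My working construct gets an N-terminal hexahistidine tag and a stop codon immediately after the last native residue. It stays full length, since removing about 40 N-terminal residues changes the kinetics.
2. In the same vector, I will make untagged and C-terminally hexahistidine-tagged versions. The untagged one is essential, because an N-terminal tag is not proven to give native activity.
3. I will express each separately, since the S-tagged form suppresses co-expressed N-tagged enzyme. Each construct and the empty vector get three independent membrane preparations.
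4. Triton X-100 stays below 0.1 mM, as about 1 mM halves activity.
5. I will take initial rates from the linear part of each time course, at 5 μM and saturating oleate.
6. Rate per enzyme is (sample rate − empty-vector rate) ÷ amount of ACSL protein, measured with the same anti-ACSL antibody throughout.
7. Before comparing constructs, I will confirm that the untagged rate clearly exceeds the empty-vector rate.

This will tell me whether my tag changes activity, though not why. If all three versions agree, either position will do. If only one tagged form matches the untagged enzyme, I will use it, and if neither does, I will report the untagged values. I am ordering primers for all three, with the N-tagged version as my default.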